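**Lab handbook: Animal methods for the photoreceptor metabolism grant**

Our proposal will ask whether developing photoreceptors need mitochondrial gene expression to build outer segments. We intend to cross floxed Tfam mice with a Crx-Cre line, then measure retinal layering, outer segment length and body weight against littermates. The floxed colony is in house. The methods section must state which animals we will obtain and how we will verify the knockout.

1. **Specify the 219-kb BAC-Crx-Cre, and verify the construct with the supplier.** A 12-kb line shares the name but also recombines in the retinal pigment epithelium, which needs mitochondria too. The BAC line shows no detectable recombination there.

2. **Justify the choice.** In mice without HSP90α, removing HSP90β with the 12-kb driver causes retinal whorls and stunting. The BAC driver preserves growth and early layering, though most outer segments fail to form. State that this contrast is known for cytosolic HSP90 and is not established for Tfam.

3. **Commit to staining retinal sections for TFAM.** Protein remaining in the inner retina can hide photoreceptor loss on whole-retina immunoblots.

4. **Include an early collection.** This separates failed development from degeneration. Postnatal day 9 serves in the BAC HSP90 double knockout, where few photoreceptor rows survive to day 17.

5. **Cite no healthy single-paralog knockout as driver validation.** Backup activity can conceal deletion elsewhere. Base the argument on where Cre acts, and budget for importing the BAC line.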